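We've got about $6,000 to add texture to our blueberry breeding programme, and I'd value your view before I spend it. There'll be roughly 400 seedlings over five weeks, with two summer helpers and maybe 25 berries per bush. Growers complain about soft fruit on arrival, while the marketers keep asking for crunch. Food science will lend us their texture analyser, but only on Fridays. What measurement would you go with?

I'd run a puncture test on the borrowed analyser, using fruit that has spent a week in cold storage. One curve then addresses both requests. The initial slope reflects the firmness growers are missing on arrival, while the force and distance at skin rupture give a useful indication of crunch. Crisp berries tend to resist and then break sharply. Don't rank on peak force alone, because a soft berry with leathery skin can score well.

Start with a 2 mm flat probe at about 1 to 2 mm/s, entering at the equator with the berry seated on a washer. Test 12 sound, fully blue berries per bush at room temperature, recording diameter and saving the curves. Eighty bushes a week at 20 seconds a berry is a little over five hours, so Fridays should suffice, though you may need to drop to eight berries in the peak week.

Pick on Wednesdays and Thursdays, chill promptly to 1 to 2 °C in identical clamshells, and test on the Friday of the following week. Weigh each sample in and out, since water loss drives much of the softening. Use the spare berries to score shrivel, wet stem scars and bitten crunch from 1 to 5. Include known soft, firm and crisp cultivars whenever available, and check on the first Friday that the test separates them. Stripping ripe fruit a week before sampling keeps old berries, which look just as blue, out of your data.

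Spend perhaps $1,500 on probes, a balance, clamshells and barcode labels, and keep the rest for labour and retesting the best 40 after three to four weeks of storage, using a second pick or next year's crop.

If Fridays prove too tight, get quotes for a motorised force stand that logs distance. A used FirmTech is better if fast firmness screening becomes the priority, but it says less about crunch. I'd skip handheld durometers, which vary too much between operators.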